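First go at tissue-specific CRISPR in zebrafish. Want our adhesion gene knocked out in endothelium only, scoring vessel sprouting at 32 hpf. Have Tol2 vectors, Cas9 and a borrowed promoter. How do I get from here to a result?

I'd build one Tol2 construct with endothelial Cas9, a linked fluorophore and U6-driven guides. Use injected fish for a first look and stable lines for the real result, since F0s are very mosaic.

- Test the promoter by driving GFP. It should be specific and active well before intersegmental vessels sprout at about 22 hpf. If it isn't, use kdrl or fli1a.
- Meanwhile, inject three or four guides against early shared exons, separately, with Cas9 protein or mRNA. Sequence the targets and keep the best two, ideally above 70% editing. Score these embryos too, because if global loss leaves sprouting normal, endothelial loss probably will as well.
- Assemble the promoter with Cas9-2A-GFP and your guides, plus a control version with guides against an irrelevant gene such as tyr.
- Inject about 25 pg each of plasmid and transposase mRNA into the cell at the one-cell stage, using a red vessel reporter line.
- At 32 hpf, score sprout length and the fraction reaching the dorsal side in about ten trunk segments. Aim for 20 embryos per group from each of three clutches, scored blind, with the embryo as your unit. In F0s, compare green sprouts between test and control, and match stages, since delay mimics a sprouting defect.
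- Raise 50 or so injected fish, screen for founders at about three months, and score offspring from at least two. Confirm editing by sequencing sorted green cells, with negative cells as the specificity check.

The main risk is timing, because Cas9 has only hours to act and existing protein may persist. A negative result therefore means little without evidence of protein loss, and working in null heterozygotes improves your odds. If the global knockout has a phenotype but yours doesn't, transplant mutant cells into wild-type hosts to test autonomy.

Expect preliminary data in six to eight weeks and a solid answer in about six months.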